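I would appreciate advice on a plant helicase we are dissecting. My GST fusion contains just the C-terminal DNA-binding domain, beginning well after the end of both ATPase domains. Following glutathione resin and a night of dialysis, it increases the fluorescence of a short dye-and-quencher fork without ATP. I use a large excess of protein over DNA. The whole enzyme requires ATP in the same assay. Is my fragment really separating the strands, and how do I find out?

When a shortened helicase keeps its motor core, it may carry nucleotide through purification, and I would first compare A260/A280 between constructs, extend the dialysis and retest with ATP. Your fragment lacks the ATPase domains, so it has no motor site to hold or use that nucleotide. Go straight to the standard work of distinguishing cleavage from passive melting.

1. Begin with a denaturing gel, which will tell you the most. Incubate the fork with your protein under assay conditions, stop samples at several times with EDTA, and run them beside untreated DNA. Shortened strands or released label indicate a nuclease, which can raise fluorescence without any unwinding.

2. If the DNA is intact, remove the protein with SDS and proteinase K and run a native gel. Include excess unlabeled competitor strand in the stop mix to limit reannealing. Use a heated fork as the single-strand marker, and a protein-free reaction to show what the competitor does alone.

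3. Purify GST by itself in the same way and assay it. A signal there points to the tag or to host proteins. Also pass the fusion over a size-exclusion column and see whether activity follows its peak.

4. Titrate the fusion against a fixed amount of fork, and compare its binding to single-stranded and duplex DNA. Passive melting generally needs enough protein to coat the released strands, depends on a preference for single strands, and weakens as the duplex gets longer.

5. Add the fusion to the dye-labeled strand alone, since protein binding can itself change a dye's brightness.

If you find cleavage, purify further and repeat. If you find intact, separated strands together with preferential single-strand binding, report that the domain destabilizes the duplex in a manner consistent with passive melting.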